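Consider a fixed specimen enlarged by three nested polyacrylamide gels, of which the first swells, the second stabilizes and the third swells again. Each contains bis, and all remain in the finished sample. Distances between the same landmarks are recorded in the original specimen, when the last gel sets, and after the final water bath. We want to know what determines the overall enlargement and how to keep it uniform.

Call these distances a, b and c. Total expansion is c/a = (b/a) × (c/b).

The second factor requires chains to rearrange. However, incompletely reacted bis leaves tethered vinyls, so direct recasting can join networks, which should lower c/b or make it vary locally.

Tethered groups cannot diffuse out and must therefore be consumed before monomer arrives. After each of the first two gels, apply 0.2% ammonium persulfate and 0.2% TEMED in water alone for 2.5 hours at 37 °C, then wash thoroughly. The effect's magnitude is uncertain, so compare c/b and its variation with untreated specimens.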